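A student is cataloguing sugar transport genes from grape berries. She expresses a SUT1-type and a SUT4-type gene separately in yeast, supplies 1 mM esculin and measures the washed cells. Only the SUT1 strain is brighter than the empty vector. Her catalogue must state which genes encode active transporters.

Question 1: Can she list SUT4 as inactive?

She cannot. Low affinity can put a working transporter at background with 1 mM substrate, although high-affinity SUT1 remains visible.

Question 2: What should she change?

She should try 8 mM esculin at pH 5. Because this does not succeed in every lab, she should also check 1, 2 and 4 mM, each against the empty vector.

Question 3: What would show that a new signal is specific?

Including 20 mM sucrose should partly suppress uptake, while glucose or sorbitol should do much less.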